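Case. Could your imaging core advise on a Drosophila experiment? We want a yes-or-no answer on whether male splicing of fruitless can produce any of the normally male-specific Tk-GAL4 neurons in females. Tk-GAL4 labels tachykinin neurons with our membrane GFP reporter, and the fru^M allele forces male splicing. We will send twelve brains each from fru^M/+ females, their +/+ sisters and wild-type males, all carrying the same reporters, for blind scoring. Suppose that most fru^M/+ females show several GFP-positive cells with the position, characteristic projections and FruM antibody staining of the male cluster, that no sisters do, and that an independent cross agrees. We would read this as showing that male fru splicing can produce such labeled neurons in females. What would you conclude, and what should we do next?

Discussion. The claim is one of sufficiency: forcing male fru splicing can yield at least some of these labeled neurons in a female. It would fail if something else distinguishing the mutant females from their sisters produced the cells, or if the cells were misidentified.

Genetic background is one candidate. Sisters share parents, rearing and reporters, though, and an independent cross agrees. A variant tightly linked to fru^M remains formally possible, but it is a strained explanation for the appearance of a specific male cluster containing the very protein the allele supplies. From the known fly sex-determination pathway, fru lies downstream of transformer and parallel to doublesex, so the allele should not masculinize doublesex splicing as well.

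Misidentification deserves a closer look, because the allele should produce FruM throughout fru-expressing neurons in females. Antibody staining alone therefore cannot identify this cluster. Here, however, the cells also match its position and characteristic projections, with blind scoring and males as the reference, making an unrelated population unlikely.

Male splicing might also switch on Tk-GAL4 in cells that females already possess, instead of causing extra cells to form or survive. GFP cannot separate those possibilities. That would undermine a claim about neuron birth or survival, but the proposed reading concerns labeled neurons and holds either way. Likewise, fewer cells than in males, or a few negative mutant brains, would matter for complete masculinization but not for whether any such neurons can appear.

Chance and imaging variation are poor explanations for several identifiable cells in most of twelve brains against none in twelve sisters, particularly with the same reporters and a replicated result.

The answer, with high confidence, is yes: male fru splicing can produce Tk-GAL4-labeled neurons of the normally male-specific type in females. The brains should be sent and scored as designed, and if the results are as described, the next step is to report that conclusion in the proposed wording. No further experiment is needed for this question.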